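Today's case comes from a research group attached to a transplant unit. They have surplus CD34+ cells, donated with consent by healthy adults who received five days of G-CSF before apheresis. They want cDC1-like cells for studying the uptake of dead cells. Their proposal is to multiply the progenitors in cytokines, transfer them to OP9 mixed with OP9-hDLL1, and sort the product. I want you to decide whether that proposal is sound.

Some of you will have heard the word "adults" and thought about changing the feeders. Let us recall when that is warranted. Progenitors from non-mobilized adult blood can fail to expand in cytokines and yield little on OP9-only stroma. For them, we would consider going straight onto irradiated human bone marrow mesenchymal stromal cells and OP9-hDLL1, at three to one. Even that advice has a mixed record across laboratories, so you would test it side by side before relying on it.

Now look at what these donors received. G-CSF mobilizes progenitors from the marrow, and mobilized blood is one of the sources for which the two-stage protocol was developed. The concern does not apply, and dropping pre-expansion would sacrifice a useful increase in numbers.

The group should therefore proceed as proposed. They expand in cytokines, differentiate on OP9 with OP9-hDLL1, and confirm their yield in a small first run. They then sort XCR1+CLEC9A+ cells, so that any uptake they measure belongs to the population they mean to study.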